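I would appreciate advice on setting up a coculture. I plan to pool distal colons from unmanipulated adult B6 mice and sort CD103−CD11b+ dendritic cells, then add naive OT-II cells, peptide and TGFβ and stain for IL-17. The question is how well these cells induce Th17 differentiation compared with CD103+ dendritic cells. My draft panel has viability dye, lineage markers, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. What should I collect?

A sorted population is whatever passes the gates, and in the colon, macrophages bearing MHCII, CD11c, CD11b and CD24 pass yours. They lack CD64, as well as F4/80, CD88 and CX3CR1. They share CD14 with a Th17-inducing dendritic cell (DC) subset, and the two account for roughly 30% of the conventional gate, both being plentiful distally. Keeping the macrophages dilutes your wells with poor Th17 inducers, while removing every CD14+ cell throws away DCs you want to test.

1. Extend the panel with CD14 and CD26, leaving both outside the dump.
2. Gate down to CD103−CD11b+ cells as planned, then view CD14 versus CD26.
3. Position the gates with staining controls. CD103+ DCs should be CD14−CD26+, and conventional macrophages should be CD14+CD26−.
4. Sort three tubes, holding CD14−CD26+ conventional DCs, CD14+CD26+ colon-specific DCs and CD14+CD26− atypical macrophages.
5. Culture equal numbers of each beside your CD103+ DCs. You need both CD26+ tubes to represent the CD103−CD11b+ DCs.

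The lineages have not yet been traced, so spare some cells for a zymosan assay. The macrophages should ingest it readily and the DCs only weakly.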